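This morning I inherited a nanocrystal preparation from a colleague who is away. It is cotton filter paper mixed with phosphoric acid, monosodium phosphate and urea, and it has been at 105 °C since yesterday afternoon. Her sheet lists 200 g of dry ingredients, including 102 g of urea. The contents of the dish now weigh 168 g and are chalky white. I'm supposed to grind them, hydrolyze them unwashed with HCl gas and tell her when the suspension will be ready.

I must keep heating until the weight has almost stopped falling. With the urea gone, I should have about 200 − 102 = 98 g, plus some retained ammonia. I'm roughly 70 g above that, so the chalky look tells me nothing useful. If I gassed this now, I would expect it to go black at once at room temperature, with no way back.

I'll leave the oven at 105 °C with the vent open and record the mass every morning, noon and evening. The end of the straight part of the plot won't be my signal, because urea's labile products take most of another day to break down. I want a near plateau at about half the original solids, probably two to three days from her start. Going far beyond it would only acidify and brown the paper.

I don't know how much residue is tolerable, and the mechanism is unsettled. After grinding and letting the powder take up room humidity, I'll therefore sacrifice a little to the gas, and extend the cure if it blackens. I'll tell her hydrolysis is about two days away, with washing and dispersion to follow.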